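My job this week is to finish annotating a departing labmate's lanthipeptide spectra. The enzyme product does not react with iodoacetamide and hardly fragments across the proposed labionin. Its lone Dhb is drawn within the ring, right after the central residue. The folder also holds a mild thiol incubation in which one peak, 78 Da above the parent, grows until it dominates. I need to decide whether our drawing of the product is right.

I cannot redraw this as lanthionine plus Dha on the strength of that peak. Although linear Dhb barely accepts thiols, a neighboring labionin can switch it on, crowding notwithstanding, and local strain is the likely reason. Majority labeling over several hours is thus compatible with our drawing. To separate the two isobaric structures, I will hydrolyze the product, derivatize it and look for labionin by LC-MS. The activation has little precedent, so I will also repeat the incubation beside a dehydrated control with alanines replacing the ring-forming residues. Confirmed labionin and a silent control would support activated Dhb.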